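You could mistake a badly impaired yeast mutant for a nearly healthy one by examining it after prolonged meiotic arrest. Some strains that make few DNA breaks eventually assemble the structure that joins paired chromosomes, probably because the delay lets them make more breaks.

You could likewise blame a surgeon for a rat's normal serotonin, months after a chemical lesion of its orbitofrontal cortex. Yet serotonin can plunge after such surgery and then climb all the way back, probably because nerve fibres grow in again.

In each case, time closes a gap between experimental subjects and controls.

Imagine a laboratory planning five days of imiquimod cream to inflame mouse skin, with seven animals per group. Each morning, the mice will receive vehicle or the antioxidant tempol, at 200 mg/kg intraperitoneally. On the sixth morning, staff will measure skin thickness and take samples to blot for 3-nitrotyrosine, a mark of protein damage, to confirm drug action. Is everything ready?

Here too, the only measurement follows a long pause in which the groups can converge. The damage mark returns as the serotonin does, though within a day, possibly because inflammation renews it once tempol clears. The blot would make an active drug look inert.

Tempol lowers this signal within 30 minutes, but the reduction is gone by 24 hours even when the disease eases. The plan needs one more injection. On the sixth morning, measure thickness first, give tempol or vehicle at staggered times, and collect and snap-freeze each animal's skin 30 minutes after its dose.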